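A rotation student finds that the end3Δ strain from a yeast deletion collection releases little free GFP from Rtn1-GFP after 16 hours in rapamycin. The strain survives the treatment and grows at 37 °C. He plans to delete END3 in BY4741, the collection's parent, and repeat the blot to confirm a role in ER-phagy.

**What should he expect from the remake?**

He should expect extensive overnight death, which confounds cleavage at any culture size. An end3 null should be temperature sensitive, so the collection copy is probably suppressed, and matching its background will not reproduce its health. Because this is an inference, he should spot both mutants beside the parent at 25 and 37 °C and count dead cells early and late in rapamycin.

**What should replace the overnight experiment?**

He should deplete degron-tagged End3 and Pan1 with 250 µM auxin for 90 minutes, confirm their loss, and add 200 ng/mL rapamycin. Since acute loss can also kill overnight, he should score the percentage of Atg11 puncta colocalizing with Atg40 at zero and three hours. Vehicle and auxin-treated untagged controls should roughly triple, whereas a defect blunts the rise.

**What remains to be shown?**

Colocalization establishes neither degradation nor selectivity. He should measure free GFP/(free + fused GFP), relative to wild type, in the milder myo5Δ at 16 hours, and check bulk autophagy by GFP-Atg8 cleavage.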